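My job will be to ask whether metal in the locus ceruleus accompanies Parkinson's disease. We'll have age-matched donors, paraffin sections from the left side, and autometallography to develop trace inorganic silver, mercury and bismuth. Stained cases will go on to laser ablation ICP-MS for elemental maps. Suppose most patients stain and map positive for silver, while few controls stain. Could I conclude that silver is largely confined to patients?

Every "absent" in that conclusion would come from a detector with a chemical requirement. When recognition depends on one feature, a change of form looks just like disappearance. Searches for paired transcription factor sites on DNA fail this way: they demand two copies of the familiar sequence, and miss tightly spaced sites where one half uses different bases.

My familiar sequence is the reactive inorganic deposit. Controls might hold silver in other compounds and never reach the instrument that could find it. I could then publish a difference in presence that was really a difference in chemistry.

So I could claim only that staining differs. For all its sensitivity, a negative stain here doesn't foretell a blank map. On the slender evidence available, half or more of negatives show metal, most often silver, and chemical form is probably why. I'll stain and map adjacent sections from every donor and report all four combinations, because each method misses cases.

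Even in patients, mapped silver needn't be what seeded the grains. I'll remove silver from a neighbouring section with potassium cyanide, under our cyanide rules, and attribute the grains to silver only if they then fail to develop.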